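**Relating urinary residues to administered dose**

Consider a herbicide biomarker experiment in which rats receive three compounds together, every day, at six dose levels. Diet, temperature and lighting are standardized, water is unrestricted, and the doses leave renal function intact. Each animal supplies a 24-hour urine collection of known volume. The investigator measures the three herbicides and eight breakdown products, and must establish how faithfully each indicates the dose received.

Concentration is the appropriate starting measure. Although total daily output appears more rigorous, it can correlate less well with dose for the majority of a mixed panel.

A volume correction helps only when it removes more variation than it introduces. Standardized husbandry and a full day's collection probably suppress much of the variation in dilution beforehand. Variation in absorption, metabolism and analytical recovery survives the correction, and collection losses add to it. Lipophilic residues, whose concentrations may scarcely depend on flow, are especially vulnerable. Polar products sometimes benefit, but by only a few hundredths in R², and sometimes they too get worse. A middling fit is therefore no proof of a dilution problem. Creatinine adjustment may likewise achieve little.

Because support for these magnitudes is narrow, each analyte should be tested.

1. Determine whether urine volume depends on dose, in which case correction modifies both signal and noise.
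2. Obtain the amount, A = C × V. With per-kilogram dosing and unequal weights, also evaluate A divided by weight.
3. Among detected values, express log C and log V as deviations, c and v, from their dose-group averages. The within-group variance of log A equals Var(c) + Var(v) + 2Cov(c,v).
4. Estimate the slope of c on v. The break-even point is −0.5, halfway between flow independence (zero) and pure dilution (−1). Only slopes below it reduce logarithmic scatter.
5. Regress C and A on dose in the same animals, and construct an interval for the R² difference by bootstrapping animals within groups. Retain C unless A is convincingly superior.
6. Assess rank correlation and discrimination between adjacent doses, since a flattening response can also depress R².

The expected magnitudes should not be transferred to spot urine, people with varying hydration or treatments that change kidney function. Mass balances and excretion fractions always require amounts.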